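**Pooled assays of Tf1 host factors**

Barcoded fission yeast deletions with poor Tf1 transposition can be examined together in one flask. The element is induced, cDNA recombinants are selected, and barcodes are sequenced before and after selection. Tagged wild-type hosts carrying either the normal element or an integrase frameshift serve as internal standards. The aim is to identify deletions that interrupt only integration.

The pool also needs wild-type hosts carrying several stable, catalytically dead integrases. Integrase protein promotes recombination without catalysis, however recombinants are counted, and the frameshift loses this help. Expect a pure integration block to leave about two-thirds of normal recombination, whereas the frameshift leaves just under half.

Normalize each barcode's enrichment to wild type, average the catalytic standards, and place the cutoff slightly below that mean, allowing for their scatter. A deletion that merely equals the frameshift is roughly a third short and cannot be classed as integration-specific.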